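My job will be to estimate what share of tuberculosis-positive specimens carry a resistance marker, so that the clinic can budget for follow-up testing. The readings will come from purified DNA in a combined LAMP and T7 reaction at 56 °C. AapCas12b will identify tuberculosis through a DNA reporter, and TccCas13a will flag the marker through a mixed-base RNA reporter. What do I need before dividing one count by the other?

A mixed-base RNA reporter can be cut by activated AapCas12b as well as by Cas13a. Every specimen in my denominator will activate AapCas12b, so at worst they could all look resistant. Some groups get clean channels from this pair and others don't, which means I need evidence from our own tubes.

I'll ask for three complete reactions: the identification target alone, the marker target alone, and no target. Synthetic fragments at 1 ng/µL will keep the two apart. If the identification target lights the marker channel, I want it repeated without Cas13a. Darkness then would send me after contamination or Cas13a cross-activation, while continued fluorescence would implicate Cas12b.

In that event, we move the marker to HheCas13a with poly(U), which AapCas12b leaves alone, and use poly(T) for identification. I can't assume HheCas13a will perform in one pot, and a silent channel would make resistance look rare. We would screen primers and guides, verify the signal and redo the controls. A scarce marker amid abundant tuberculosis DNA needs validating too.

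I'll hold the budget estimate until those checks pass.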